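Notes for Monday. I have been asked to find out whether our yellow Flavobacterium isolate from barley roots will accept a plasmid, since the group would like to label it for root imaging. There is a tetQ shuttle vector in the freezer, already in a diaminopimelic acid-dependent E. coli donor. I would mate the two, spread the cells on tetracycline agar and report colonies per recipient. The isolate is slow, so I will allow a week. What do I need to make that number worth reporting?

I need to know what grows when there is nothing to transfer. In at least one strain of F. psychrophilum, tetracycline-TYES plates can produce hundreds of recipient colonies by day six or seven after a mating with a plasmid-free donor. Whether my root isolate does likewise is unsettled, so I will treat its counts as unverified until that control is blank.

That means two matings, one with the loaded donor and one with the same donor lacking the vector. I will spread them at equal density, leave out diaminopimelic acid, and watch both for at least seven days. Discarding the control on day three would miss late growth.

Growth on the control would send me to a gentamicin vector, made by replacing the tetQ coding sequence while keeping its expression signals. In F. psychrophilum, selection at 10 µg/mL largely prevents the background and gives transconjugants in three to four days, so I would start at that dose.

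For now, I will book both matings. With a blank control, I keep tetracycline, confirm clones by plasmid extraction and report the frequency.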